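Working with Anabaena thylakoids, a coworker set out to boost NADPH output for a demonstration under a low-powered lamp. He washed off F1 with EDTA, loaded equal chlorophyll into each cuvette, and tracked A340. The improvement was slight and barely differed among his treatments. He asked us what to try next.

Most people would add more EDTA, but that also removes more phycobilisomes, and in dim light the lost antennae offset the uncoupling. He should strip with 10 mM EDTA, wash into 10 mM MgCl₂ buffer, and return purified phycobilisomes to treated and control membranes. Per milliliter, he should combine 5 µg chlorophyll with antennae containing about 18 µg phycocyanin and 9 µg allophycocyanin, incubate for 20 dark minutes, and pellet. Output may roughly double. That is uncertain for Anabaena, so he should check against reconstituted, unstripped membranes given 5 µM FCCP.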